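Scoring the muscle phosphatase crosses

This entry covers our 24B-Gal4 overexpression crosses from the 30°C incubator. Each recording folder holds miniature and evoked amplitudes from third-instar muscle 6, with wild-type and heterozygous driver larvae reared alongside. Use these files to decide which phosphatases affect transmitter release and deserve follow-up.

1. Divide each junction's mean evoked amplitude by its mean mini to estimate quantal content.
2. Compare the controls first. Warm-reared drivers can have minis about a third smaller and quantal content around 50% higher, though evidence is sparse.
3. Score against the driver. Also requiring a difference from wild type loses hits, because failed compensation can restore wild-type quantal content.
4. Repeat hits at 25°C, because heat together with impaired receptors can block compensation. Confirm expression there, because Gal4 weakens on cooling.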